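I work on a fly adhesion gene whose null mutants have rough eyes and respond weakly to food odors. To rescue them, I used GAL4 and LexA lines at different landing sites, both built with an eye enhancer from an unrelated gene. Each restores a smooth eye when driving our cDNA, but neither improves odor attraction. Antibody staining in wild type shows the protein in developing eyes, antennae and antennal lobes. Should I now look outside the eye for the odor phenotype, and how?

Yes, move on to drivers for the olfactory pathway. Missing cells are the sensible explanation here.

That inference is unsafe when the drivers contain an enhancer from the very gene being rescued. Such a fragment can disturb a behavior even in normal flies and conceal its rescue while anatomy recovers, whichever activator or landing site is used. One then tests each driver alone and repeats the rescue with an unrelated enhancer. Your enhancer already comes from another gene, so your drivers add no such fragment.

Express the same cDNA in mutants using one driver for olfactory sensory neurons and another for projection neurons. Choose lines active during development, when you see the protein, and confirm overlap with your antibody. Assay attraction beside matched wild type and the usual driver-only and effector-only controls. Then use any driver that rescues to knock the gene down in normal flies, and see whether the defect appears. If neither rescues, combine them before examining dose, timing and isoform.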